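Past some optimum, working a step harder returns less product. I found this in bacterial mating, where piling on donors can reduce the number of edited cells. Recipients die from repeated engagement unless the incoming DNA includes a gene that discourages further mating.

It turns up again in DNA origami, by another route. People cool their mixtures for days to be safe, although folding can finish within hours. The remaining warm time mostly produces clumps, probably because completed structures adhere to one another.

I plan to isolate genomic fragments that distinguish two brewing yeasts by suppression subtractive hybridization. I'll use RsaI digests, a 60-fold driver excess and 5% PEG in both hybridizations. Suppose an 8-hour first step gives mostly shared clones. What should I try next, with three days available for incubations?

My instinct would be to wait longer, which is my version of more donors or slower cooling. But waiting drains the single strands needed to make two-adapter hybrids in the second step. Mammalian cDNA can stop giving any library beyond about 18 hours at fixed PEG. I suspect yeast DNA can too, at a time I don't know, and I might mistake that for near-identical genomes.

Simply shortening, as for origami, would bring back my background. A longer first step should help only alongside a faster second. I'll try 8 and 45 hours, combine each pair without denaturing, and finish for 24 hours at both 5% and 15% PEG. I'll choose whichever amplifies reliably and best enriches a spiked tester-only fragment.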